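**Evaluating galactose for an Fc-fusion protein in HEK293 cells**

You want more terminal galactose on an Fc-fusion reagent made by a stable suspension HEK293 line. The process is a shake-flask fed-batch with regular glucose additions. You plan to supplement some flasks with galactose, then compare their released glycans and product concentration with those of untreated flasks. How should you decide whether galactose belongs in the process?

Test galactose both as a bolus and in place of part of the glucose feed, with glucose-only controls in the same replicated run. In antibody-producing CHO plate cultures, a bolus over full glucose can look ineffective although replacement raises galactosylation. A bolus alone could therefore make you discard a useful sugar. Findings differ between labs, and the contrast isn't established for HEK293 cells or fusion proteins, so this run is your check.

At every sugar feed, multiply the usual glucose amount by your chosen fraction. Give that much galactose and make up the balance with glucose, noting whether you work in mass or moles. Try 83.3%, a level effective in CHO cells, and twofold steps below it.

Monitor viability, osmolality and residual glucose, and try a smaller fraction if glucose is used up. Read galactosylation together with yield.

If the bolus works, keep it. If only replacement works, adopt the lowest fraction giving a useful increase at acceptable yield. If neither works, record galactose as inactive under these conditions and leave it out.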